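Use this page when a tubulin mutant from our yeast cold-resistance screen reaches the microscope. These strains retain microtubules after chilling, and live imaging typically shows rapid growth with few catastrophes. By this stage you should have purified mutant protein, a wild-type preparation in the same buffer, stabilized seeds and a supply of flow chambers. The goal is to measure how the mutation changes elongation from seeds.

Most people would first load both proteins at the standard concentrations and compare speeds. However, tubulin that favors assembly may polymerize or aggregate in solution there, yet be measurable at perhaps a third of the concentration, where wild type does nothing.

1. Confirm wild-type growth at 0.5, 0.7 and 0.9 µM, adjusting as needed, because the window depends on preparation and buffer. Expect little growth below 0.5 µM.
2. Dilute the pure mutant well below that window, for example through 0.9, 0.5, 0.3, 0.2, 0.1 and 0.05 µM. This step matters most, because stopping where wild type stops could miss the mutant's entire usable range. If growth is measurable, collect rates at several concentrations there and go to step 5.
3. If no concentration works, mix the proteins 1:1 at 0.25, 0.35 and 0.45 µM each. Pair each blend with pure wild type at the same total, so that only composition differs. Support for blending is slim, so rely on your own controls and repeats.
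4. Run wild type alone at 0.45 µM, its highest share in the blends. If it cannot grow while the blends do, the mutant is contributing. If it grows, choose lower totals.
5. Spend the remaining chambers on independent repeats to establish reproducibility. Should the blend also fail, a smaller mutant fraction is sensible but untested. Consider pelleting a warmed reaction to look for polymer or aggregates, since bare seeds prove neither inactivity nor excessive assembly.
6. Fit growth rate against total concentration as v = kC − b. Compare slopes and, where possible, rates at matched totals. The slope k reflects the apparent on-rate, so it allows comparison even between separate windows. Do not choose loadings from b/k, the apparent critical concentration, which can fall far below anything usable.
7. Label blend rates as properties of the blend. Effects need not scale linearly, so one ratio cannot establish pure-mutant kinetics.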